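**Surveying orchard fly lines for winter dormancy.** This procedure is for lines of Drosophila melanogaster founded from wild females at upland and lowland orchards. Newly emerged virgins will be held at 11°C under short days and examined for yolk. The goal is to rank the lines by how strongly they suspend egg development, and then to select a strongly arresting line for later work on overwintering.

1. **Give every line dissections at 1, 2, 3, 6, 9 and 12 weeks.** A ranking from one date can reverse or vanish at another. Canton S falls below 10% yolky at week 3, yet reaches about 70% by week 12 while still cold, whereas w1118 rises throughout. There is no assurance that wild lines follow either course.
2. **Randomize one eclosion cohort per line into at least four vials of about ten females per date.** This keeps batch differences from imitating changes over time.
3. **Score blind, taking any oocyte at stage 8 or later as positive, and record stages.** Incidence alone hides how far development has gone.
4. **Include new adults and females kept a week at 25°C on 12-hour days.** Yolk in none and all, respectively, confirms scoring at the extremes.
5. **Plot the vials separately.** They must agree enough to reveal a dip, a climb or a plateau.
6. **Report depth and duration separately, then select.** Set aside steadily climbing lines if you need deep arrest. Use a dipping line at its minimum, or a persistently low line anywhere within its low span.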